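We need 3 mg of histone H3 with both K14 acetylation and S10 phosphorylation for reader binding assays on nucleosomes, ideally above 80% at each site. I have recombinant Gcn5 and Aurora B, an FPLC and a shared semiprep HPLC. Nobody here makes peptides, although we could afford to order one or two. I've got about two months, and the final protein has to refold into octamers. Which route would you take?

I'd use native chemical ligation, because Gcn5 also acetylates other lysines and Aurora B also phosphorylates S28, which could confound reader binding.

Order 15 to 20 mg of H3 residues 1 to 14 carrying both marks, as a thioester. Meanwhile, express residues 15 to 135 with A15C and no other cysteines, as a cleavable SUMO fusion.

Ligate 15 mg of cleaved protein overnight with threefold excess peptide in 6 M guanidine, phosphate at pH 7, 50 mM MPAA and 20 mM TCEP. Remove the MPAA thoroughly, then desulfurize with VA-044, TCEP and glutathione to restore alanine. Purify by HPLC, confirm the mass and refold normally. Allow six weeks, including delivery.

If extra marks are tolerable, the enzymes are quicker. Use Aurora B first, then Gcn5, and check occupancy by MS/MS. If acetylation falls short, try acetylating and enriching by HPLC before phosphorylating, since mixed phosphoforms may mask a small retention shift. H3 may not resolve either way, so test a little first.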